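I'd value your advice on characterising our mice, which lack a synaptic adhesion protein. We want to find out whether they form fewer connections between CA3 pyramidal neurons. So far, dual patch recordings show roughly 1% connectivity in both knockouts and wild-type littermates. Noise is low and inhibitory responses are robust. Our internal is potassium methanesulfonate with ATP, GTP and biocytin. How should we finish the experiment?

Check your solution before adding animals. Patching can itself conceal these connections, perhaps through ATP and GTP released on approach, while inhibition looks normal. That could leave both genotypes too near zero to tell apart. Within each genotype, assign matched slices alternately to your current internal or an ATP/GTP-free version, monitoring rundown. Compare connected fractions with animal-clustered intervals; resolving 1% from 4% needs around 500 directions per group. If omission uncovers connections, compare genotypes under that condition. Support for masking is limited and comes from rats, and mouse CA3 can show much higher rates, so apply no fixed correction.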